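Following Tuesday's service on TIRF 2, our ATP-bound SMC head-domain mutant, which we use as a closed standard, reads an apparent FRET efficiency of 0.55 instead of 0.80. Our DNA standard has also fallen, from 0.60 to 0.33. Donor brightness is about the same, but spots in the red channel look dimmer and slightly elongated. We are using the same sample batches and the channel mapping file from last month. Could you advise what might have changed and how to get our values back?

The likeliest cause is that the red emission path was knocked out of focus or alignment during the service. Both standards show the same threefold fall in acceptor-to-donor ratio, from 4.0 to 1.2 for SMC and from 1.5 to 0.49 for DNA. With unchanged donor brightness and elongated red spots, that points to lost red signal, and your samples are very probably fine. The old mapping file may be adding to the loss by placing the measurement apertures off center.

I'd work through it in this order:

1. Image 100 nm multicolor beads and step through focus. If the channels are sharpest at different heights, the red arm needs refocusing. If the elongation rotates by 90 degrees through focus, you have astigmatism, usually from a stressed or badly seated dichroic or mirror. Also check that no cylindrical lens for 3D imaging was left in.
2. Apply last month's map to the bead image. Offsets approaching a pixel can cost appreciable signal. For a quick test, reanalyze a recent movie with a fresh map and a larger aperture. If the values recover, the light is arriving but is being missed in extraction.
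3. Have the facility manager or engineer reseat the splitter optics without overtightening, then align and focus the red arm until spots are round in both channels. Remapping alone cannot fix their shape.
4. If the spots are round but still dim, check the red filter and dichroic against the previous configuration, and look for clipping. If red has its own camera, check its gain too.
5. Record a new map after the final adjustment, aiming for residuals below about 0.3 pixel. Confirm that the standards return to about 0.60 and 0.80, then remeasure leakage, direct excitation and gamma.

Movies taken since Tuesday may be recoverable with their own map and gamma correction, so record beads and both standards before anyone touches the optics. I would repeat any kinetic measurements, because correction won't restore the lost signal-to-noise.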